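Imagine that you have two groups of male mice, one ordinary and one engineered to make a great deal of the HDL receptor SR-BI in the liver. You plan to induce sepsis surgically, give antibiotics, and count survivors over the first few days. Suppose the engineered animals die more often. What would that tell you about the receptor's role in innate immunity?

It can't tell you yet, because you've also changed their adrenals. Those glands scarcely express the transgene, but they're almost drained of lipid, and they deliver too little corticosterone during sepsis. The liver is probably diverting their cholesterol supply.

So split both genotypes, giving half a glucocorticoid plus a mineralocorticoid and half vehicle. The combination helps overexpressers. Whether it hurts normal mice is unsettled, so pilot it. Remember that two curves also meet when the upper one falls! Always score treatment against that same genotype's vehicle group before you talk about immunity.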